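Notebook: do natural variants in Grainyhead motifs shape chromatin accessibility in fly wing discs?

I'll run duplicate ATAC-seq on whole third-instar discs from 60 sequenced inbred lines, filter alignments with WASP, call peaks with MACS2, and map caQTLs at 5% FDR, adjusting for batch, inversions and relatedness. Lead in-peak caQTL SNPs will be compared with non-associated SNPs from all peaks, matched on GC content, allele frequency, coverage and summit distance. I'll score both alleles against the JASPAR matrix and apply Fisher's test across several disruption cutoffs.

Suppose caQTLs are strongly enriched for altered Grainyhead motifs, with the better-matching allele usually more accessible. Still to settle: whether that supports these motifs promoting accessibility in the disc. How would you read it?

An ATAC signal counts transposase insertions that can be recovered and mapped, so an allele could change it without changing chromatin. Mapping bias is the obvious route, and WASP addresses it. Tn5 also has sequence preferences, but a single substitution should mainly affect insertions in its immediate vicinity. That is unlikely to shift whole peaks consistently toward the better Grainyhead match across many different sites.

Drawing controls from all peaks deserves thought. Peaks with caQTLs might disproportionately be epithelial enhancers, which would contain more Grainyhead motifs even if the variants in those motifs did nothing. Matching on GC content, coverage and summit distance reduces this difference without necessarily removing it. However, if the motifs were merely bystanders, the better-matching allele should be more accessible about half the time. Your directional result compares alleles at the same locus, so differences between classes of peaks cannot readily explain it.

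Similar reasoning applies to linkage. Some lead SNPs will only tag the causal variant, but linkage generally decays quickly in flies, you adjust for inversions and relatedness, and a neighboring variant has little reason to align its effect with motif score. Whole discs also contain myoblasts and other cells alongside the epithelium. That mixture could dilute effects, but varying proportions would move Grainyhead peaks together within a line, rather than make each follow its own local allele. Another factor could recognize an overlapping sequence, which limits claims about the bound protein, but your claim concerns the motifs themselves.

I would go ahead as planned and read the enrichment and direction together as good support for these motifs promoting accessibility in the wing disc. I am fairly confident in that aggregate conclusion. The remaining risk lies mainly in assigning causality to any single SNP or inferring a pioneer mechanism, neither of which your reading requires.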